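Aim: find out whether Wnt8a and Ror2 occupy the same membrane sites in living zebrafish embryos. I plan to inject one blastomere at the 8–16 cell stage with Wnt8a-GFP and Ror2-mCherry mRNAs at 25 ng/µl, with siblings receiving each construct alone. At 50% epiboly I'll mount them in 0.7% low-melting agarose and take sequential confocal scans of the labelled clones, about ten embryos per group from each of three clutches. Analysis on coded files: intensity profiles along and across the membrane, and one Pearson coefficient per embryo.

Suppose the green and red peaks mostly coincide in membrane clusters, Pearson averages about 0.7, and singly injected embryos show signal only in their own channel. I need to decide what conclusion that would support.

Let's ask what could make green and red rise together. Bleed-through is the first candidate, since a bright GFP cluster leaking into the red channel would match itself perfectly. It would need to be substantial to create the red peaks we see. We scan sequentially, though, and our singly injected embryos show nothing in the other channel, so at matched settings we can dismiss it.

Next we have geometry. Any two membrane proteins will correlate if we include bright cell outlines and dark interiors, so a Pearson value of 0.7 alone would say little about shared sites. Profiles across the membrane have the same limitation. But we also have profiles along it, where independently distributed clusters should peak in different places, and ours mostly coincide. Folds or protrusion bases could brighten both channels locally, but they would have to account for most of the discrete clusters to overturn our reading. That seems unlikely along the fairly smooth borders of these large cells. A general membrane marker would test it if we wanted to claim enrichment per unit of membrane.

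Then we consider expression. Both mRNAs enter the same blastomere, so cells bright in one colour will tend to be bright in the other. This can raise a whole-clone coefficient, but it cannot align peaks within one cell's membrane. Heavy overexpression could force overlap by filling the membrane, yet our dose is modest, roughly 25 pg per nanolitre injected, and we still resolve separate clusters.

We can conclude that tagged Wnt8a and Ror2 colocalise substantially in membrane clusters in living embryos at 50% epiboly. Here, the same site means within confocal resolution, roughly 250 nm laterally, under these expression conditions. The result is consistent with a ligand–receptor association, although direct binding and signalling would each need their own evidence.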